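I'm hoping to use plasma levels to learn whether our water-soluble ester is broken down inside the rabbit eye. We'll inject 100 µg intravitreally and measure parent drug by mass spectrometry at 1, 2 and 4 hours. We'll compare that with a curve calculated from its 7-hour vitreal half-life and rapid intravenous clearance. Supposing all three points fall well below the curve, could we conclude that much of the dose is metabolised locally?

You would be reading an early shortfall at the destination as a loss along the way. Material that is still travelling produces the same shortfall, because having left the source doesn't mean having arrived.

Your curve presumably puts drug into blood the moment it leaves the vitreous. Arrival can be much later, probably through an intermediate stage about as slow as vitreal elimination, with plasma peaking at 10–24 hours instead of about 2. All three points could then be low even if every molecule eventually reached blood intact, and you might redesign a perfectly stable ester. Findings on this delay are mixed, with some drugs peaking early, so test for it before blaming metabolism.

Simulate both direct transfer and slow transit. Keep your draws, and add 0.5, 7, 10, 14, 21, 30 and 42 hours. Delay alone preserves the total area under the curve, so compare that area, extrapolated to infinity, with dose divided by clearance. A deficit there would support loss, which needs its own model term. To describe any delay, fit a transit compartment's rate to the full plasma profile, leaving the measured vitreal and systemic rates fixed.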